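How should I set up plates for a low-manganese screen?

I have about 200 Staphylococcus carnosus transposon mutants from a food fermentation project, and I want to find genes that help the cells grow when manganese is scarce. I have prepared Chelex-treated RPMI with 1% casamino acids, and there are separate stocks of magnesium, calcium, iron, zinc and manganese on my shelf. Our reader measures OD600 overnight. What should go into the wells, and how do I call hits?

Most people would first put back everything except manganese, since that changes just one variable. Unfortunately, 1 µM iron can be enough to make a manganese-sensitive mutant grow normally. Enzymes swapping cofactors might explain this, but that is untested, and the masking is documented for only one gene in one species. Check it by giving iron its own wells.

Supplement your RPMI with just 1 mM MgCl₂ and 100 µM CaCl₂. Use that for the overnight cultures too, then inoculate at 1:100. Run it plain, with manganese, iron or zinc individually at 1 µM, and with the three combined. If plates are limited, start with plain and plus-manganese wells, saving the rest for hits. First confirm that wild type grows measurably, ideally alongside a known sensitive strain.

Before growth levels off, divide each mutant's blank-corrected OD by that of wild type. A hit falls below one in plain medium and recovers with manganese. Keep it if iron works too.

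Finally, since several metals were missing, verify specificity. Calprotectin should produce the defect, while a variant unable to bind manganese should not.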